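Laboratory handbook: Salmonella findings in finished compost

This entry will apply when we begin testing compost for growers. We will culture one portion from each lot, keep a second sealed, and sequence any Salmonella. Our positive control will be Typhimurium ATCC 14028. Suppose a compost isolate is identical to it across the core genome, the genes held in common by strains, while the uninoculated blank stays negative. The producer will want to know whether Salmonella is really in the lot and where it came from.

1. **Report the source as unresolved and keep the lot on hold.** Environmental, livestock and patient isolates in the ATCC 14028 lineage often match stocks despite having no known laboratory link. Voiding the result on identity alone could release compost that contains Salmonella. A few differences would not exclude our stock either, since stocks vary by up to about 15 core-genome bases.

2. **Reconstruct the history.** Ask every laboratory that handled the sample whether it holds the strain and used it at the same time. Ask the producer about manure, food waste, animals and laboratory waste. These answers identify possible routes into both the sample and the lot.

3. **Examine the assembly.** Remove contaminating DNA, then compare genes of at least 300 base pairs with the reference. Engineered transposons point to a laboratory source without showing how the organism reached the sample. Newly acquired natural plasmids or prophages favour time outside, but occasionally occur in stocks. Most genomes contain neither, so finding nothing decides nothing.

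4. **Send the sealed portion to a laboratory that does not hold the strain.** This is the most informative step. Have it cultured and any isolate sequenced, because resequencing our own isolate would preserve any contamination introduced here.

5. **Act on the independent culture.** If the same strain grows, report it as present and investigate all inputs, since regrowth does not identify its source. If it does not grow and our control was handled alongside the original, suspect contamination and audit the test batch. Otherwise, leave the source unresolved. Do not connect different lots on similarity alone.

A new analyst may ask, "Does anyone actually know why a control strain's genome turns up in field samples?" Some matches have been traced to contamination, mislabelling or laboratory exposure. For the rest, the best explanation is that descendants exist outside laboratories, perhaps escaping repeatedly and dying out before they diverge, but that remains an inference. You can test this lot without resolving it, so maintain the hold and dispatch the sealed portion.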